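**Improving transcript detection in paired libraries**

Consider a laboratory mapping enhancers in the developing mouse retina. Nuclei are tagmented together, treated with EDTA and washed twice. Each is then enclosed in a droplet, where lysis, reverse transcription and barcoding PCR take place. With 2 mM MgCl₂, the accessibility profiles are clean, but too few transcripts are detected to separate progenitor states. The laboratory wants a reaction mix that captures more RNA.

Raising MgCl₂ to 4 mM improves RNA recovery, but on its own it lowers the ATAC fraction of reads in peaks (FRiP). Tn5 and free adapters apparently survive the cleanup: reactivated enzyme cuts DNA exposed by lysis, while adapters prime unwanted products. Therefore, use 4 mM with two additions made before encapsulation. Include 1 µM unamplifiable duplex decoy DNA and 0.5 µM of a 3′-blocked oligonucleotide complementary to the adapter, both as final droplet concentrations. Confirm at equal sequencing depth that FRiP approaches its 2 mM value while the RNA gain remains.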